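A dense ball of cells forms inside the gel dome when the adrenal tumour pheochromocytoma is cultured. It resembles a giant organoid, but organoids actually emerge outside, from cells that crawl away. Harvesting only the dome misses them. Living material can leave the object that was plated, making that object an incomplete sample.

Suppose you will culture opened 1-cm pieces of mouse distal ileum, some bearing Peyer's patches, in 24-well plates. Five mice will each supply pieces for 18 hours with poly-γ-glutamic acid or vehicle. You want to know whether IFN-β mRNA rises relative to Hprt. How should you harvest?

The segment, like the dome, has time to lose cells to its surroundings. Here they leave by detachment: villi drop into the medium with their epithelium and immune cells. Limited evidence shows that they can hold the entire detectable response, especially when shed from patch-bearing pieces. The wall alone would give plentiful RNA and a false negative.

1. At plating, pair treated and control pieces by mouse and patch status.
2. At harvest, chill the plate. Rinse each segment gently in cold PBS.
3. Collect the medium with a wide-bore tip, adding the segment rinse and a well rinse.
4. Try 500 × g for five minutes at 4 °C, checking a pilot pellet for villi.
5. Lyse the pellet immediately, and assay it separately from the segment.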